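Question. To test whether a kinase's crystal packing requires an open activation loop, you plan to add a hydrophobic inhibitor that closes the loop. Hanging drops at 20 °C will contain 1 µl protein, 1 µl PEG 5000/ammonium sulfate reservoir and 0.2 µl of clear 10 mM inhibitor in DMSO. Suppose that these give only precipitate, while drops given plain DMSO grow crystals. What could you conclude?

Model answer. The compound is dissolved in one liquid but must act in another. When a good solvent is diluted with water, most of its dissolving power goes, and whatever depended on it may separate as a solid.

Here DMSO falls to about 9%, leaving 0.9 mM hydrophobic inhibitor in a salty solution. It could precipitate heavily enough to prevent crystal growth, whatever the loop does. The plain DMSO control clears only the solvent. Concluding that closure disrupts packing could therefore turn a solubility failure into a structural claim.

Protein-free drops are needed, since precipitate there would point to the inhibitor. If it appears, change the stock solvent, which can restore growth, before lowering the dose and risking empty sites. One working formulation is 10 mM compound in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, added at 0.2 µl per 2 µl drop. The surfactant probably holds the compound in micelles after dilution. Evidence for the recipe is thin, so run it beside DMSO, each with protein-free and ligand-free controls, and confirm binding with an omit map before interpreting the loop in any crystal.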